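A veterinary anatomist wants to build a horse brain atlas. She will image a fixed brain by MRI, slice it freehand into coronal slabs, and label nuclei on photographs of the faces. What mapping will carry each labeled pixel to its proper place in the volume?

The slicing is freehand and follows the scan. In fixed human brains, such faces generally match curved MRI surfaces; horses need checking.

Affine placement A plus in-plane shifts u and v gives A(x+u, y+v, 0), which never leaves one plane. Curvature therefore requires a varying depth term: A(x+u, y+v, w).

Finish by optimizing u, v and w together, with generous bounds, since human depth shifts sometimes reach 6.5 mm. Compare gray-white overlays before and after, bilaterally and medially. Keep the whole-slab fit if contours agree. Otherwise, try each hemisphere separately, blend and reinspect.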